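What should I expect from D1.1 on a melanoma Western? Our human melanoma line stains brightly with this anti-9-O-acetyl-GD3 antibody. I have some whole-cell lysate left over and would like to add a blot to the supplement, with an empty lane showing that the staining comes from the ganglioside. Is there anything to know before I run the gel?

D1.1 recognizes a glycan, and proteins can carry similar sugars, including 9-O-acetyl sialic acid that survives SDS-PAGE and transfer. Your lane may well contain bands. In pre-B acute lymphoblastic leukemia lysates, D1.1 detects many, including one near 100 kDa attributed to sialylated nucleolin and another near 75 kDa. That pattern rests mainly on one line, so check your melanoma lysate beside a secondary-only strip. Describe the staining as antibody reactivity, since proteins may contribute. To demonstrate the ganglioside, run a thin-layer immuno-overlay on lipids extracted without alkali.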